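How much of a protein can go before anything shows? I've been reading about US28, a receptor that signals without a ligand. Cutting it tenfold leaves about half the signal, probably because a little receptor nearly saturates the machinery downstream. Even an invisible band on a blot doesn't mean silence.

Then there is Pex7, a reusable carrier that takes proteins into yeast peroxisomes. Cells have so much that a transport mutant can look normal until the carrier is made scarce. In both, the output says little about the supply while there is more than enough.

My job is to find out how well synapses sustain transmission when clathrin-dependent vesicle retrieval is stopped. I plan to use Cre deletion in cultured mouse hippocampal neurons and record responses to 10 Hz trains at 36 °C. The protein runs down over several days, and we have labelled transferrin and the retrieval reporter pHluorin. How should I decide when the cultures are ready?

My dwindling clathrin corresponds to the receptor or the carrier, and retrieval to the signal or the import. If I record while there is still enough, I'll see healthy transmission and credit it to a backup pathway that I haven't demonstrated.

The reading can't tell me where enough ends. That is a fact about these neurons: retrieval can stay close to normal at a quarter of control clathrin, with transferrin uptake already mostly lost, and then collapse at an eighth, physiological temperature notwithstanding. So blocked uptake can't be my starting signal. Since other groups get mixed results, I'll check the curve myself. From about 70% loss I'll sample daily, aiming for 90% or beyond, and measure clathrin staining relative to untransfected neighbours. I'll plot uptake and retrieval against that, and record only at a level where retrieval itself has failed.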